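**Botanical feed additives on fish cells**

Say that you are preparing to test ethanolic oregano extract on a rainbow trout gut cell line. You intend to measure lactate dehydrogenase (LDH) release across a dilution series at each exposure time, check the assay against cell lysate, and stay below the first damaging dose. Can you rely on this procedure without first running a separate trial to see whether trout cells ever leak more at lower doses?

Yes. The procedure measures your own cells and works whichever shape their curve takes.

1. Test twofold dilutions through and well below your working doses, at constant ethanol, because a harmless-looking top dose cannot vouch for weaker ones.
2. Compare lysate plus each dilution with lysate plus vehicle. If extract lowers the signal, use dye exclusion, since LDH could miss damage.
3. Calculate 100 × (treated − vehicle) / (lysis − vehicle) to put release on a common scale.
4. Read upward, and keep only tested doses below the first that exceeds 10%.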